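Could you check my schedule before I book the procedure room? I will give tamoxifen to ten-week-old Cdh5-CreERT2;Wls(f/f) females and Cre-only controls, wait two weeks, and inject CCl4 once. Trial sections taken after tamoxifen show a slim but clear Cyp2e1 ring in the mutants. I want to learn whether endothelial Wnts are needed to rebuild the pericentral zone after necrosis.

Move the tamoxifen to after the CCl4. With two weeks of prior deletion, your mutants may have no detectable necrosis to recover from, even with that ring present. Some other zonation mutants do sustain reduced or full injury, so susceptibility has to be measured in each line.

1. Inject CCl4 on day 0, while zonation is normal, and follow with tamoxifen on three consecutive days in both genotypes.
2. Include tamoxifen-treated mice of each genotype without CCl4, since deletion itself changes the markers.
3. Confirm similar ALT/AST rises on day 2, backed by histology and perivenous F4/80 staining on days 3–5. If injury differs, you cannot attribute later differences solely to repair.
4. Measure glutamine synthetase, Cyp2e1 and E-cadherin domains around days 5, 7 and 15, against each genotype's own baseline.

The evidence for protection is limited and leaves room for slight or brief damage. If you keep any mice on the original schedule, treat them as a small pilot and add a bleed before day 2.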